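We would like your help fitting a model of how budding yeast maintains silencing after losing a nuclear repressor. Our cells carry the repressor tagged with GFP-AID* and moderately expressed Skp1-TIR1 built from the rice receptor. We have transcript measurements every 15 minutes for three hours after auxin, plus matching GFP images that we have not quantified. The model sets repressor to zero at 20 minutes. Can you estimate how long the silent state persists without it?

First replace that 20-minute assumption with a measured curve. It suits plain TIR1, but in S. cerevisiae the Skp1 fusion can take around two hours, even though tethering sounds faster and helps in fission yeast. Leftover repressor would then be mistaken for memory. Those timings are only rough guides from reporters, so quantify your images, calculate background-subtracted F(t)/F(0), and use that as the model's repressor input. If decay and derepression overlap too much to separate, repeat with plain TIR1, checking that silencing survives a possible baseline loss of about a third.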